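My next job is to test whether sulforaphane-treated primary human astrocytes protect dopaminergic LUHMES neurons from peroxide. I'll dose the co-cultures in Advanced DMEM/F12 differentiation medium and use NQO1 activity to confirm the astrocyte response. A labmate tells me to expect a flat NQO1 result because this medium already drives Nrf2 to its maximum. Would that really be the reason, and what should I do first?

Saturation is only a possibility, since neurons could dilute or change the response, or the assay could be near its ceiling. What I can rely on is that this medium raises Nrf2-dependent basal NQO1 in astrocytes, and that several Keap1-directed activators barely induce it in LUHMES co-cultures there. A flat ratio to vehicle would therefore be poor grounds for dismissing sulforaphane.

I'll begin with astrocytes by themselves in maintenance medium, differentiation medium and Neurobasal plus 1× B-27, 20 mM KCl, 2.5 mM L-glutamine and 1:100 penicillin/streptomycin. After 24 hours, they'll get 10 nM CDDO-Me or 0.1% DMSO for 30 hours, with sulforaphane wells alongside. I need baselines as well as ratios, using dicoumarol-subtracted rates from 1 and 2 µg protein.

If nothing induces, I'll troubleshoot compound, assay and replication. If only 1 µg works, I'll dilute. If differentiation medium loses induction, I'll try Neurobasal/B-27 before supplement dropouts or more repeats. If induction vanishes only when neurons join, I'll study their contribution.

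I'll schedule the peroxide challenge once I've seen differentiation and induction in the co-culture itself.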